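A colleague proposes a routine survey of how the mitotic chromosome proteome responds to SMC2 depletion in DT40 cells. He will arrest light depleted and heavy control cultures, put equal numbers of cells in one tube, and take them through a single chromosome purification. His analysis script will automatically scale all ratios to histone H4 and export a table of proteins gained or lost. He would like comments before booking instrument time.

The script would hide the most useful check, since H4 always equals one after scaling. With this depletion, mixing cells first makes core histones appear reduced by almost half, even though the recovered chromosomes have their normal complement per DNA. Scaling such a sample to H4 does not produce an interpretable table. The supporting evidence is limited, so he should export the raw histone ratios from a pilot and see for himself.

He should also budget for separate, identical isolations from cultures that are at least 80% mitotic, accepting partial depletion if necessary. Three preparations per condition can be pooled. He would then measure DNA by PicoGreen and combine equal amounts before further processing. If the histones still differ, he needs to revisit the DNA assay and consider a real change. If they agree, his script can divide by H4. Small differences need repeating in independent pools, because handling errors are no longer shared.

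I recommend booking the pilot, and moving the survey to equal DNA if its raw histones fall together.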